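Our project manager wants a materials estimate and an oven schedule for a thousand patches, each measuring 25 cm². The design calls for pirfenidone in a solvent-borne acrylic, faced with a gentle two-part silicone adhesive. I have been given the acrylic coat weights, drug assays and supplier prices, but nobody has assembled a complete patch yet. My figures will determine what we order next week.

I have to settle the assembly route before I can price it. Making cured silicone film in parallel and laminating it would look efficient, but those patches can shed their silicone during removal. I will cost for coating the uncured mixture straight onto the acrylic and curing it there.

That requires two consecutive oven stages. I will allow an hour at 80 °C for drying, with a check that the matrix is uniform and below 1% residual solvent. Cooling and coating follow, and then curing takes another 20 minutes at 80 °C. Shortening the drying risks a batch that never sets properly.

Skimping on silicone is equally risky, because 10 mg/cm² leaves no dependable margin against delamination. At 20 mg/cm², my 25,000 cm² needs 500 g, or 250 g of each part, before waste. We must mix only what we can spread in 30 minutes. Ordinary low-density polyethylene will serve as the liner.

These settings may not transfer to our materials, so the estimate stays provisional until a trial sheet peels cleanly and passes content and release assays.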